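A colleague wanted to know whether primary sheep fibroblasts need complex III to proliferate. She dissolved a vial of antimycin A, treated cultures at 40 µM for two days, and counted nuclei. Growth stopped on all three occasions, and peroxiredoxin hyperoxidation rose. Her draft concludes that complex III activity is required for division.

That conclusion is premature because every repeat used the same vial. In H9c2 cells, high-dose antimycin can arrest growth with one lot yet spare it with others, despite similar hyperoxidation. Whether fibroblasts behave likewise needs checking. She should compare about three lots from at least two suppliers beside vehicle, across doses, measuring oxygen consumption and reporting log2(final count/initial count) for each. Her claim requires agreement at doses that block respiration, ideally supported by myxothiazol. Continued division during a sustained block with any lot would show that inhibition alone is insufficient.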